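Anyone tracking infection with a fluorescent reporter would take a dark cell to be uninfected. I read today that when a virus fuses and kills cells, they lose their glow, although some remain in place. Finding them takes an independent feature, their clustered nuclei.

Then there are microglia, the brain's immune cells, which are usually selected by the marker CD11b. When they develop without the actin regulator Arp2/3, the most altered lose much of it, and nobody knows why. I see a shared pattern: the extreme cases stop meeting the definition used to find them.

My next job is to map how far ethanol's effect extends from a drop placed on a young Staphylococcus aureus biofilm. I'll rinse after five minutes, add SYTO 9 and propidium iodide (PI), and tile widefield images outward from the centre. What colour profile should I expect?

I am defining injury by redness, and redness needs nucleic acids, which could disappear just as the glow and CD11b do. So I expect red giving way to green outward, but perhaps also green dots at the centre that I could mistake for sheltered survivors.

Their colour would be a peculiarity of SYTO 9. It also binds the cell's edge, where PI doesn't dislodge it, leaving apparently empty cells as rings that widefield fills in. Experience elsewhere is mixed, so I need to look for myself.

I'll examine green cells at the centre, margin and untreated edge by structured illumination, adding rings to the damaged tally. If red shells around green cells prove rare, I'll present the widefield red profile as minimum damage.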